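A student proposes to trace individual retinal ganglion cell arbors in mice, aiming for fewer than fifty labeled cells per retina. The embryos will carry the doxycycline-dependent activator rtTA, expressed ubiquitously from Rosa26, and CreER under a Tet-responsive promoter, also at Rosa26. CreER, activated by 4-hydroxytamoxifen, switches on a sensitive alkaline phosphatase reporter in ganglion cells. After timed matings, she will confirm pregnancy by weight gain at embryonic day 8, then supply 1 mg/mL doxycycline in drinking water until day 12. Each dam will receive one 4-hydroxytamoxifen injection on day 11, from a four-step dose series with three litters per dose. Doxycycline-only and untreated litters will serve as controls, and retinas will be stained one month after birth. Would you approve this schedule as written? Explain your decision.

With so few cells wanted, the first worry is excess labeling from leaky recombination and a sensitive reporter. However, two drugs gate the system, the controls measure leak, and the dose series adjusts density. Recombination in day 11 progenitors could produce neighboring labeled cells, but ganglion cells are a small share of their descendants, so isolated arbors should remain. Three days is also ample for doxycycline to cross the placenta and induce a responsive promoter.

That leaves the question of whether the promoter will still be responsive on day 8. The embryo methylates much of its genome around implantation, roughly days 4.5 to 6.5. I gather, from a small amount of experimental evidence on Tet systems and not from anything in her plan, that their promoters are prone to lasting silencing when left idle, and that early activation can help keep them open. Rosa26 keeps rtTA broadly expressed, but it does not necessarily protect a separate, inactive promoter inserted there. Waiting for weight gain leaves that promoter idle throughout the vulnerable period.

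Could partial silencing simply provide the sparseness she wants? It might, but she would be relying on an uncontrolled process that could vary between embryos or leave almost no responsive retinal cells. More 4-hydroxytamoxifen cannot activate CreER that was never made. Both control groups are expected to be blank, so they would not expose the failure, and she could spend twelve treated litters and over six weeks obtaining empty retinas.

Starting earlier mainly costs medicated water for some females that prove not to be pregnant. It may also raise labeling, which her dose series and doxycycline-only controls are already suited to measure.

I would not approve the schedule as written. Silencing is a substantial risk, though I cannot be sure of its extent in this line. She should start doxycycline on the morning the plug is found, including in the doxycycline-only group, and continue through day 12. The day 8 weighing then serves only to choose which dams receive the day 11 injection.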